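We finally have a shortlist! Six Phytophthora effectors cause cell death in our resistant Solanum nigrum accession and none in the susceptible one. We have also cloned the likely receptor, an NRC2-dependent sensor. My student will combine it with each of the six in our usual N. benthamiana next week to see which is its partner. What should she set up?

Have her start with the sensor alone, in both your usual plants and nrc2/3/4 mutants. Foreign sensors sometimes set off the endogenous NRC helpers, so all six effectors could falsely score as partners, and a gentler promoter might not rescue the assay. If only your usual plants react, she should use the mutants and mix three constructs per spot: sensor, effector and S. nigrum NRC2. First, though, that helper must cause no death with the sensor alone and must support a known compatible pair. If it fails, try another donor NRC.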